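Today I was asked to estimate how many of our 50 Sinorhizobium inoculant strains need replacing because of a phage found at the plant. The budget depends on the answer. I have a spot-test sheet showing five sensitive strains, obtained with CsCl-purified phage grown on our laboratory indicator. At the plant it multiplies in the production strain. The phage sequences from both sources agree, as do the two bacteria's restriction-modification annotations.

I cannot budget on five. That count belongs to indicator-grown phage, and another producer can shift spot ranges severalfold, conceivably to 35 of our 50. Identical sequences, CsCl and matching annotations would all miss a difference in DNA methylation. Since I have no evidence on the shift in these bacteria, I will grow the phage on both hosts and spot the panel with equal titres in triplicate. I will confirm positives by dilution plating before condemning any strain. Until then, the budget gets a wide interval that includes replacing most of them.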